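An empty plasmid that passes its endotoxin test can still slow tumour growth in mice. I read that detergent extraction largely removes this activity without touching the sequence, so a bacterial contaminant is probably responsible. My note to myself is that a named substance gets the credit for whatever travels with it.

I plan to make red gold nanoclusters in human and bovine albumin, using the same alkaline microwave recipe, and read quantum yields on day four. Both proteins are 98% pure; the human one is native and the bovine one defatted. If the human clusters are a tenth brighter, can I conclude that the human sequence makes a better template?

My powders differ in processing as well as sequence, and processing decides what comes along. The human albumin resembles the unextracted plasmid, since it keeps its bound fatty acids. I could be crediting their effect to the species, though for human albumin that is only a suspicion.

Unlike the plasmid's contaminant, these are worth keeping. Fatty acids modestly brighten bovine albumin clusters, and six palmitic acids per defatted protein add about a quarter, even just after synthesis. I'll choose pure, non-defatted bovine albumin for routine work. For the species question, I'll buy both defatted and compare them with zero and six equivalents, keeping ethanol equal.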